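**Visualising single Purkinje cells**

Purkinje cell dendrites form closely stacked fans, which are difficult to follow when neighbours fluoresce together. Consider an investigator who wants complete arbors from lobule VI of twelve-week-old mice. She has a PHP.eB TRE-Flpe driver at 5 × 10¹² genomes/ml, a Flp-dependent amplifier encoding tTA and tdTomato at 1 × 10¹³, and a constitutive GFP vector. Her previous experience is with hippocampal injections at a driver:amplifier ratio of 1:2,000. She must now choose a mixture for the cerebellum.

In this system, known as Supernova labelling, the appropriate ratio depends strongly on the target cell. Leaky Flpe expression must recombine an amplifier before tTA can drive positive feedback. Because genome copy number, promoter activity and TRE leakiness differ between cell types, Purkinje cells require roughly 30–300 times more driver than hippocampal neurons. Her familiar mixture would probably leave nearly all of them unlabelled.

First, select the regional starting point. This is about 1:30 for Purkinje cells, compared with 1:300 for cortex and 1:10,000–1:1,000 for CA1.

Second, convert it into volumes:

Ratio = (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

Here, 1 µl of fivefold-diluted driver and 3 µl of amplifier give 1:30. Add 1 µl of twofold-diluted GFP vector to mark infection, or diluent if no marker is available.

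Third, prepare flanking mixtures at 1:10 and 1:100 by diluting this driver about 1.7-fold and 17-fold. The amplifier remains 60% of the volume throughout. Activation declines nonlinearly as genomes per cell decrease, so diluting the complete mixture is an unreliable way to obtain sparseness.

Fourth, inject about 250 nl locally, with replicates for each mixture, and inspect native fluorescence three weeks later.

Finally, score the fraction of green Purkinje cells that are also red. Abundant green with little red indicates insufficient driver, whereas weak green suggests a delivery or tropism problem. Persistent failure may warrant another serotype. Since density peaks at the injection centre, choose the mixture that resolves individual arbors a short distance away.

Expect on the order of a tenth of transduced Purkinje cells to show bright arbors and spines, along with some granular layer interneurons. Support for the cerebellar values is slight, which makes the pilot essential. They do not transfer to Cre drivers, which can label more densely. The method is unsuitable for retro-orbital delivery or dividing cells, and long experiments require checks for tTA and Flpe toxicity.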